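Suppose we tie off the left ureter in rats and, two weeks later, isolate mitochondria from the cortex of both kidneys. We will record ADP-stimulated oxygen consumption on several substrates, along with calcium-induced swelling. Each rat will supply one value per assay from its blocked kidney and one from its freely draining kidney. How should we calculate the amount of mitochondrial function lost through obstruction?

Both kidneys come from an animal with an obstruction, so either measurement can contain an effect of it. The calculation follows from that fact.

1. Let S be the mean value after surgery without obstruction. Write the obstructed mean as O = S + a and the contralateral mean as C = S + b. You want a.

2. Subtract the sides: O − C = a − b. Whatever change they share disappears. Equal values could mean two healthy kidneys or two equally impaired ones.

3. Ask whether b can be assumed to be zero. It cannot. In male BALB/c mice at day 14, mitochondria isolated from the contralateral cortex lose about half their ADP-stimulated respiration on succinate. That has not been established in rats, so your experiment must measure b.

4. Measuring b requires S. Include sham-operated rats, collect them at two weeks, and ideally sample the matching sides. Treat sham, contralateral and obstructed kidneys as three groups, allowing for the pairing within each rat. Estimate a = O − S and b = C − S, each with a confidence interval.

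5. Repeat for every endpoint, because b depends on what is measured. In the mice, contralateral respiration on pyruvate plus malate looks normal despite the succinate deficit. Include succinate plus rotenone among your conditions.

6. Avoid a second cancellation in the swelling assay. Dividing each trace by its first reading erases any baseline gap. Report absolute absorbance at 520 nm at equal protein concentration, including the reading before calcium.

7. Notice that O − C approximates a only when b is small. The draining kidney can therefore replace sham only where the interval for b excludes a meaningful change in that endpoint at that time.

For these rats, add the sham group and report O − S as the effect of obstruction.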